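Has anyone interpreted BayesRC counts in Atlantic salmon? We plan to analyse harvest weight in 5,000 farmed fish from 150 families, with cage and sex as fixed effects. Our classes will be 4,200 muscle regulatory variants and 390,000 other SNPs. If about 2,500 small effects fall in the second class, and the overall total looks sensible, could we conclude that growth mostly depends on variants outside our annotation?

Best answer: Your inference needs the model to locate weak effects among correlated candidates, nearly all of which sit on one side of the comparison. Detecting that such effects exist is easier than locating them. A model can get their number about right while handing many to the side with more candidates.

Your families share long chromosome segments, so plenty of background SNPs will track the muscle variants. I would suspect an inflated outside count, which could lead you to play down muscle regulation wrongly. A sensible total offers no protection.

The evidence comes from simulations in cattle, so the size in salmon is uncertain. BayesRC can fit 2,500 outside effects when an annotation contains every causal variant, but in other circumstances it fits only a tenth as many. Yours could be misplaced, real or a blend.

To find out what you can claim, simulate weights on those 5,000 fish with your heritability and your two classes. Confine the causes to the muscle class, then relocate increasing proportions, fitting several replicates per setting. Report all settings that give your counts by class and component. Your conclusion is supported only if the matches are restricted to settings with most causes outside. If the fully confined setting also matches, the counts demonstrate no outside contribution, though they don't exclude one.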